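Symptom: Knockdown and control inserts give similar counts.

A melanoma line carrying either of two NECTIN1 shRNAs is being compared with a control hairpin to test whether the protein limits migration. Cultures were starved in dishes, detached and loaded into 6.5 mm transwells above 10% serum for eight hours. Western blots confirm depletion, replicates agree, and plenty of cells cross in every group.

Likely cause: The controls began migrating before they had rebuilt the junctions lost during detachment. This inflates their count and can conceal a real effect. Extra replicates will not remove the bias.

Remedy: Repeat with dense cells starved on the insert itself.

1. Resuspend washed cells in medium lacking serum, insulin and IGF1.
2. Load about 40,000 in 150 µL, over 600 µL of that medium, and incubate for 12 hours.
3. Shift the inserts gently to wells with 10% serum, leaving the upper medium alone.
4. Fix after your usual interval and express each knockdown count relative to its same-day control.

Verification: At the shift, fix spares to check for α-catenin at control cell borders and for premature crossing. Equally starved controls that are freshly loaded or thinly seeded should drift towards knockdown counts. This dependence is established in only one melanoma background, so confirm it in yours.

If counts still match: Adjust density or try 24 hours of starvation, watching viability. Record a negative only when control junctions are visible.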